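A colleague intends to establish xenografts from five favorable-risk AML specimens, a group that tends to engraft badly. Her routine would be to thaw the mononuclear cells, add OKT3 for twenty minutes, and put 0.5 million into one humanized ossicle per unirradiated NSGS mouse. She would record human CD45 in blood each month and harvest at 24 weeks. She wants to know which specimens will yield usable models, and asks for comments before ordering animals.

A human CD45 signal comes from whichever transferred cells grow, and thawed mononuclear cells include the patient's T cells. Brief OKT3 treatment holds them down after intravenous injection. When weak AML goes directly into an ossicle in these hosts, however, T cells expand from about one specimen in two, for reasons that remain unresolved. Her readout would count that as engraftment, and graft-versus-host disease could take the mice before any leukemia appears.

The main revision is to give the same 0.5 million cells through the tail vein, after incubation with 0.5 µg OKT3 and no wash. Circulating AML reaches the ossicles without irradiation, and she can expect around half of her specimens to take.

She should also score CD45+CD3+ cells apart from CD45+ cells carrying CD33, CD34 or CD14, with a 1% threshold for each, and examine ossicles separately from mouse marrow.

Other groups don't all see the same thing, so she should compare the routes on one T-cell-rich specimen, using 3–5 mice apiece. I recommend approval with tail-vein delivery for the main cohort.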